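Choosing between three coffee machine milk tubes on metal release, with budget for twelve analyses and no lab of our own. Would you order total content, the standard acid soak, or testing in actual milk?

I'd order the acid soak plus one in 50% ethanol, the usual milk simulant. Acid usually extracts more zinc and aluminium, but some rubbery materials pass easily in acid and fail on lead or nickel in ethanol. Total content doesn't tell you what comes out, while milk needs digestion and its own zinc can mask the tube's contribution.

Spend six analyses on one piece of each tube per liquid and two on a blank of each liquid, keeping four in reserve. Ask an accredited food contact lab to fill separate pieces with 3% acetic acid and 50% ethanol for two hours at 70 °C, or 40 °C if they only carry cold milk. Have them do three successive fills and analyse the third, as is usual for reusable parts. Request lead, cadmium, zinc, aluminium, barium, nickel and tin by ICP-MS, reported per unit of inner area and scaled to your milk volume. Judge each element by its higher result.

Have the first fills saved, and use two spare analyses on the winner's to check that release falls with use. Use the last two on a fresh piece of the winner in each liquid. How closely ethanol mimics milk is uncertain, so milk is worth ordering if your preferred tube is borderline or fails in either liquid. If all three are comfortably low in both, choose on cleanability and price.

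When you get the quote, check that one analysis covers all the elements and the repeated fills.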